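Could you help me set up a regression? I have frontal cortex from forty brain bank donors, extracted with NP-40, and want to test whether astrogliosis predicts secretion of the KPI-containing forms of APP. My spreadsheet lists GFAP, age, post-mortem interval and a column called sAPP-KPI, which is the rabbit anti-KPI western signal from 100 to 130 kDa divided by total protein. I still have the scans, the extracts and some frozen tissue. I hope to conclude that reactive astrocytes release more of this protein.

Rebuild the outcome column before fitting anything. Your window can include a band near 100 kDa that is recognised by neither sAPPα nor sAPPβ antibodies and may be APLP2 or immature APP. If that band varies with gliosis, it could produce a slope or cancel a real one. The rest of the signal may include uncleaved APP.

1. Establish which band to measure. Resolve a mixture of your extracts on a 7.5% gel, then image your anti-KPI and a mouse cleavage-specific anti-sAPPα in two colours. Test anti-sAPPβ on adjacent lanes. The extra band has been described with only one antiserum in a few samples, so yours may behave differently.

2. Mark against the ladder where the KPI signal coincides with the top sAPPα band. Ignore any closeness to the bottom sAPPα band, which derives from APP695 and lacks KPI.

3. Return to the scans with GFAP values hidden. Use one tight box size for the upper band, ending at the dip above the 100 kDa band, and sample background away from both. Decide now how to treat merged lanes. Confirm box placement on any co-probed membrane.

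4. Divide by total protein and name this column "APP-KPI immunoreactivity". Keep the unidentified lower band in another column.

5. Obtain a separate measure of secreted protein. NP-40 extracts contain full-length APP, which size cannot reliably distinguish from the shed forms. Blot all donors with each cleavage-specific antibody and quantify its upper band. Alternatively, prepare detergent-free, high-speed supernatants from the frozen tissue and confirm that an antibody to APP's intracellular C-terminus finds no full-length protein in them.

6. Regress each outcome on GFAP, adjusting for age and post-mortem interval. Any claim about secretion must hold with a cleavage-specific antibody.

Finally, describe the result as an association with gliosis. Brain APP-KPI is mainly glial, but a homogenate cannot tell you which cells released it.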